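Putting two copies of an inhibitor on one scaffold does not always simply double its potency, and the gain in one assay need not carry over to another. CR1(1-10) is a complement-inhibiting fragment of complement receptor 1. In human serum, anti-C3d antibodies carrying two units of it are roughly 6 to 12 times as potent per mole as soluble CR1(1-10) in alternative-pathway assays. That large gain does not appear in classical-pathway assays, although the fusions still inhibit that pathway potently. The pattern holds in both red-cell hemolysis and ELISAs for the terminal complement complex, C5b-9.

The usual approach is to count domains and expect twice the potency everywhere. For these fusions, that underestimates alternative-pathway potency about three- to sixfold. Applying the alternative-pathway gain to the classical pathway makes the opposite error, so no single multiplier describes the molecule. Nor should you assume that the classical gain is exactly two, because attachment site affects activity, especially in that pathway. C-terminal fusions outperform N-terminal ones, and attachment to both heavy-chain C-termini gives the most potent format, so choose it when potency is the goal.

The likely reason for the extra gain is avidity, with two tethered units binding together to C3b. The alternative pathway's activating enzymes, or convertases, are built on C3b, whereas classical convertases use C4b, with or without C3b. However, the fusion also has an antibody scaffold and binds C3d, a fragment deposited where complement is activated, and either could supply part of the gain.

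To check your own construct, titrate it beside the soluble monomer in both pathways, using moles of intact protein and the same serum conditions for both proteins within each assay. Divide the monomer's half-maximal inhibitory concentration (IC50) by the fusion's, and compare that ratio between pathways. Whatever causes a difference, the first thing to try is setting a separate potency expectation for each pathway from its own measured ratio.

The pattern is known in vitro for one family of fusions, built on the antibody 3d8b with a flexible linker. The size of the gain is a rough guide and not a pass mark. Whether it extends to other antibodies, inhibitors, linkers, species or untargeted fusions isn't established. Counting domains remains fine for calculating how much inhibitor is present, or for predicting potency where the units are known to be fully active and independent.

By default, plan on a separate potency figure for each pathway. For two-unit C-terminal fusions like these, expect well over a twofold gain in the alternative pathway, and do not count on that gain in the classical pathway.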